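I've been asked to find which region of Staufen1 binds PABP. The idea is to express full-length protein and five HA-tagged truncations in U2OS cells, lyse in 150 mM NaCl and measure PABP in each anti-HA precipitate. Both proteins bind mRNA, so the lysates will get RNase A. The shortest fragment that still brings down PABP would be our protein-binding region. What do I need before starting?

I need to be sure I won't just be mapping a region that grips RNA. PABP remains on overexpressed CERKL after a normal digest, yet digestion at high salt weakens that association while salt alone doesn't. Conceivably, the salt lets the enzyme reach RNA hidden inside the particle. Staufen1 need not follow suit, but my whole map rests on that digest.

I'll begin with full-length protein. From one lysate I'll set up duplicate tubes at 150, 450 and 600 mM NaCl, then add 100 µg/mL RNase A to one duplicate and buffer to the other. After equal incubations and anti-HA capture, I'll compare PABP per HA signal between duplicates. If salt removes PABP unaided, I'll try a level between 150 and 450 mM.

The truncations need their own series, given that a single substitution, C125W, changes how CERKL's complexes respond. Any fragment that loses PABP only under the combined treatment goes down as RNA-dependent at high salt. I'll draw the binding region from fragments that retain PABP through high-salt digestion.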